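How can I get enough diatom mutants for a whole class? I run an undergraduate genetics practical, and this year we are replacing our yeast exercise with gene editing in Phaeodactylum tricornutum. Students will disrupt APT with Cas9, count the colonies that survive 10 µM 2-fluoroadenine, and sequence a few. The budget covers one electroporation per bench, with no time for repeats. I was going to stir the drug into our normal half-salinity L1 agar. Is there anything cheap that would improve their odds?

Yes, put adenine in those plates at 5 µg/ml. For a 500 ml bottle, that means 2.5 mg of the free base, with the drug still at 10 µM. You should recover appreciably more knockouts than with the drug alone.

Your sharper students will object that a cell without APT has lost its means of salvaging adenine, and that adenine could protect unedited cells by competing with the drug. They may also notice that it damages wild-type diatoms. These are fair objections, but they predict the wrong outcome. Newly edited cells do better, and unedited ones are still eliminated. Nobody has established why.

There is little side-by-side evidence, so rehearse before term. Spread half of one electroporation on each recipe, and do the same with a no-guide sample, which should produce nothing. For each recipe, multiply the colony count by the proportion that sequencing confirms as edited, then divide by the cells spread. That tells you what each bench can expect.

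Timetable about two drug-free days before plating and a fortnight or more afterwards. Keep adenine out of the class stock cultures.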